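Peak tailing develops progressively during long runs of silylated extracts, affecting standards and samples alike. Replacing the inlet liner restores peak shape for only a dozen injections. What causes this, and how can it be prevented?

The likeliest cause is nonvolatile material from the extracts building up in the inlet. The deposits create active sites that adsorb analytes and break down their silyl derivatives, so clean standards tail too. Recovery with a new liner locates the problem, and relapse after a dozen injections suggests that each one delivers too much residue.

The lasting fix is to inject less of it. Add a solid-phase or liquid-liquid cleanup before derivatization, centrifuge the finished samples and transfer only the clear liquid. If sensitivity allows, halve the injection volume or use a 1:10 split. A deactivated, tapered liner with a little deactivated wool helps keep what remains off the column.

Excess reagent is the next suspect, particularly trimethylsilylimidazole, which is much less volatile than MSTFA or BSTFA. For stable derivatives such as steroid TMS ethers, extract into hexane or cyclohexane, wash briefly with water and dry the organic layer. Don't wash TMS esters or amines, which hydrolyse readily. For those, use MSTFA in a smaller excess. Backflash can spread the contamination, so check that the vapour volume fits the liner, and start with 1 µL or less.

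To distinguish matrix from reagent, fit a fresh liner and run fifteen reagent blanks, with a standard every five injections. If the standard starts tailing, the reagent or injection conditions are responsible. If it stays sharp, repeat with extracts, where deterioration implicates the matrix. Inspect the used liner too: brown residue suggests matrix, while crumbs mean the needle is coring the septum, and both need checking.

If a new liner eventually stops restoring the peaks fully, trim 20 to 30 cm from the column and replace the inlet seal. A few metres of deactivated guard column will spare the analytical column. Where further cleanup is impractical, run shorter batches and change liners according to the tailing of your most sensitive standard, replacing them once its tailing factor passes about 1.5.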